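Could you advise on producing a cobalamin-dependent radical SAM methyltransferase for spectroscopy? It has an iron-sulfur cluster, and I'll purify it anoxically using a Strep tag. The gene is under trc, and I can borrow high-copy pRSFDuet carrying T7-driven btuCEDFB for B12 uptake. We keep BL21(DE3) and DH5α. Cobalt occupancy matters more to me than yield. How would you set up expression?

Before letting one promoter choose your strain, ask whether it is really silent without its activator. Genetic switches usually leak, and the consequences grow when copies are numerous or the product has a lasting effect. In mice, a cell-labelling system meant to need doxycycline can permanently mark mammary cells during pregnancy without it, probably through such a leak.

Your equivalent of the undosed mouse is DH5α, which lacks T7 polymerase. Stray transcription of the uptake plasmid might make a little transporter, and each transporter works repeatedly. Writing off that combination could lose you your best preparation.

For reductive dehalogenases, which also need cobalamin and iron-sulfur clusters, trc in DH5α can substantially outperform BL21(DE3), and this helper can roughly double cobalt loading and activity in DH5α. The evidence is thin and the mechanism unconfirmed, so for your enzyme it is only a lead. Grow three small sets: DH5α with the helper, DH5α with empty pRSFDuet, and BL21(DE3) with the helper. Give each 1 µM hydroxocobalamin, iron and cysteine, and induce under nitrogen with 1 mM IPTG overnight at 15 °C. Then purify, and choose by moles of cobalt per mole of enzyme.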